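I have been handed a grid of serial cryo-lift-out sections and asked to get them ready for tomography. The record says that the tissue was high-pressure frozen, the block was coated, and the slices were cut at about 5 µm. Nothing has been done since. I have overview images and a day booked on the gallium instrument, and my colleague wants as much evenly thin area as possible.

I should start by asking where the beam enters. During thinning it meets the leading face, which therefore needs continuous platinum, or I will get curtains running back from every gap. A rough face will not coat properly even head-on, so I have to polish it.

But during polishing, the beam enters through the top, and these tops were inside the block when it was coated. They are bare. Their roughness would probably be carved down the face, and turning the current down would not be enough to prevent it. So the tops need platinum before I polish anything.

Once I am sure all the attachments are firm, I will position the grid perpendicular to the injector and lay down organometallic platinum for about 20 seconds. Then I will position it perpendicular to the beam and cut through that cap along each face, using a cleaning cross-section at 30 kV and 1 nA with about 4 µm depth. I will pause to inspect. If there are grooves, my first suspect is the cap.

Smooth faces get about 60 seconds of coating, back at roughly 10°. My thinning ladder will be 1 nA down to 2 µm, 0.5 nA to 1.4 µm, 0.3 nA to 800 nm, and 0.1 nA to 500 nm. The last pass, to 150–200 nm, takes 50 pA and 0.4–0.8° of overtilt to even out the rear.

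How far can I trust this? The mechanism is inferred, results elsewhere are mixed, and none of it repairs bad freezing. I will try it on a spare section, tuning both depositions until the cap withstands the polish and some front coating remains at the end. In the cryo-TEM I want a platinum band without voids. If streaks lead back to breaks in it, I will revisit my polishing and coating.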